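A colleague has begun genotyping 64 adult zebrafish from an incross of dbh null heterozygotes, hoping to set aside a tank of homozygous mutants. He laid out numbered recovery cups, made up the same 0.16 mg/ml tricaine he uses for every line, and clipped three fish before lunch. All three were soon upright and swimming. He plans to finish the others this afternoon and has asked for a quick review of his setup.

Replace the bath with 0.08 mg/ml buffered tricaine before another fish goes in, using 5 ml of 4 mg/ml stock plus 245 ml of system water. This tank needed that strength from the start. Homozygous dbh adults look normal but often die after 0.16 mg/ml, whereas they survive half as much. Three good recoveries offer little reassurance, because about four times in ten, three such fish include no homozygote. Wait longer for unresponsiveness without adding stock. The dose rests on one laboratory's experience, so recheck everyone tomorrow and genotype any casualties.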